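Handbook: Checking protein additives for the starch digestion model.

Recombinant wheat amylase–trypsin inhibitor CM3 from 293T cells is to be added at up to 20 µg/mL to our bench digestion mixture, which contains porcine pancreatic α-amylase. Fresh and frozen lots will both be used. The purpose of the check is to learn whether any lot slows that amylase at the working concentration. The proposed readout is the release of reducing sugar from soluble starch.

1. Test every lot against the very amylase used in the model, as proposed. The question concerns that enzyme, so no other can answer it. CM3 from 293T cells is known not to inhibit commercial α-amylase or trypsin, which defeats anyone using those assays to rank its batches or storage conditions. Here, however, an absence of inhibition is a useful answer, whatever its cause. The protein's activity against α-glucosidase has no bearing on it.

2. Use the model's own buffer, pH, temperature and enzyme concentration, because the result must apply to those conditions. Choose a reaction time over which sugar release is linear, so that starch depletion cannot hide a slower rate.

3. Prepare a dilution series of each lot that spans 20 µg/mL, in triplicate. A series helps distinguish a real effect from a stray reading.

4. Include matched storage buffer and a mock purification, which reveal effects of anything accompanying the protein. Add acarbose as a positive control to show that the assay can detect inhibition.

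5. Prepare enzyme-free blanks for each sample, since additives can contribute to the colour.

6. Mix the samples with amylase for the same contact time as in the model, add starch, and measure reducing sugar at several times. Keeping the timing equal makes the rates comparable.

7. Subtract the blanks and calculate percent inhibition as 100 × (1 − sample rate / buffer rate). Compare this with the mock and the scatter among replicates, so that noise is not counted as an effect.

8. Report each lot in terms of this enzyme and dose range, since that is what users of the model need. If acarbose inhibits and the CM3 series matches the controls, record no detectable amylase inhibition up to 20 µg/mL and clear the lot for use.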